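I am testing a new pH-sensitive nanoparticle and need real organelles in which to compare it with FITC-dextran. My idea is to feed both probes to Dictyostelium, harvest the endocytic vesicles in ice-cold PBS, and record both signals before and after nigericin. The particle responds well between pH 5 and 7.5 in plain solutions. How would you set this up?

Replace the PBS, which is far above the roughly 25 mM monovalent ions at which these vesicles may start sticking together and losing acidity. With little gradient left for nigericin to collapse, a good sensor would look unresponsive. From cell breakage onward, use 20 mM HEPES brought to pH 7.3 with Tris, plus 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh DTT. Move fast, as ATP is an unreliable rescue. Evidence for the salt sensitivity is mixed, so first try several salt concentrations at fixed osmolarity, checking FITC-dextran pH and clumping.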